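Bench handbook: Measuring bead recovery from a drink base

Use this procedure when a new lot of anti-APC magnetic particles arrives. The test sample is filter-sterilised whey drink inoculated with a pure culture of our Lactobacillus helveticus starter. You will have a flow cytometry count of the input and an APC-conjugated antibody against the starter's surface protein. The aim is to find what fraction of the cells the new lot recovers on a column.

Samples containing several species may need trypsin after bead binding, because unwanted bacteria can cling to the target and follow it into the eluate. A pure starter in sterile whey has no such companions, so use ordinary capture without digestion.

1. Pellet the cells and stain them in buffer for 15 minutes at room temperature to give the particles something to bind.
2. Wash at 13,000 × g for 5 minutes, since free antibody would compete for particles.
3. Add 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum, then 10 µL particles. Hold at 4 °C for 15 minutes to allow binding, and wash.
4. Load a conditioned column on the magnet and wash three times. Keep everything that drains through so that missed cells can be counted.
5. Remove the magnet to release the cells, and elute with 500 µL buffer.
6. Divide total eluted cells by total input cells to obtain recovery. Use identical gates so that the counts are comparable.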